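A T cell meeting a normal cell may discharge its granules while making almost none of the cytokine TNFα, probably because cytokine production needs stronger stimulation. A screen that reads TNFα alone can therefore pass a self-reactive receptor as tumor-specific.

Similarly, an inactive relative of the protease cathepsin B can regain cleavage when its catalytic residue is repaired, yet fail to take up a standard labeling probe, possibly through altered binding or self-digestion. Both tests ask for something beyond the activity in question.

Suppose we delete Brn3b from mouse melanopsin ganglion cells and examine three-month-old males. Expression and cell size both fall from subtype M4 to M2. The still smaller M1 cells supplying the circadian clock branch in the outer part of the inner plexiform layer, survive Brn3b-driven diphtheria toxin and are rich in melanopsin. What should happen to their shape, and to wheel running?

| Case | Property sought | Added demand |
|---|---|---|
| T cell | Recognition | Making cytokine |
| Protease | Catalysis | Binding a probe |
| M1 cell | Brn3b expression | Dying |

Each row allows the property to exist while the demand goes unmet, so answering "no change" risks underestimating the knockout. These M1 cells do contain Brn3b mRNA, probably at a level too low for the locus to yield a lethal toxin dose.

The direction has to be learned as a fact about the retina. The lowest subtype is no floor: expect smaller somas and smaller, simpler arbors, as in M2 and M4. Trace the cells from the suprachiasmatic nucleus, measure their mRNA in controls, and compare matched retinal regions.

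The mice should still entrain, but less robustly. Record three weeks under a 12:12 cycle at 100 lux and analyze the final eight days, looking for a lower periodogram peak, a larger share of running in the light, and earlier, more variable onsets.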